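Dear student,

One wild frame in a worm's track can convince a program that the animal has changed behaviour. Told that variation is Gaussian, with outliers almost impossible, the program explains them by inventing switches. Any fit held to a false premise will bend whatever it is still allowed to change. Your plan brought this to mind.

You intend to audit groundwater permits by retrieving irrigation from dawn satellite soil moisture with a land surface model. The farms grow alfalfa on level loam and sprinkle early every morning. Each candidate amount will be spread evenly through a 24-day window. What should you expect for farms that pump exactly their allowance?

Your premise is even delivery, and the adjustable quantity, like the worm's switches, is water use. Land models can stay drier under steady application than under equal pulses, probably through greater evaporation. Yours may close that gap with water nobody pumped, making honest farmers look guilty.

Be prepared for totals about half too high, even with excellent weekly correlation, because a mere 0.01 cm³/cm³ can be worth 20% or more. Not every group finds this, so test it. Simulate a farm applying its exact allowance in morning pulses, retrieve it under both schedules, and compare seasonal totals. Use the real watering hours for the audit itself.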